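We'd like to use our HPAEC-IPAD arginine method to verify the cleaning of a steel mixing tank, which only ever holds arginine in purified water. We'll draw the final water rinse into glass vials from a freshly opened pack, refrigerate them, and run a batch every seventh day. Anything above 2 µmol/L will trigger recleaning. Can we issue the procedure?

Most people would ask about interference from culture medium, but your tank never contains any.

Even so, your verdict rests on a single peak that is hardly retained, and a detector can't tell apart things that reach it together. Plasmid gels have the same weakness: a DNA circle, once cut open, can settle on a similarly sized linear molecule, and the pair passes for one.

In your case the second occupant comes from the vial. It pushes the reading upward, so you could keep recleaning a clean tank.

Please revise the procedure first. Adsorption is what we tend to expect of glass, but unwashed vials produce apparent arginine even in pure water. Expect about 0.6 µmol/L initially and 2.5 after a refrigerated week, which alone exceeds your limit. Those figures rest on little data and may vary by supplier. Specify polypropylene for rinses, standards and blanks, noting that it may give a slight negative signal. Test water in both vial types, fresh and at seven days, and require the stored blank in your chosen vial to be within 0.1 µmol/L of zero.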